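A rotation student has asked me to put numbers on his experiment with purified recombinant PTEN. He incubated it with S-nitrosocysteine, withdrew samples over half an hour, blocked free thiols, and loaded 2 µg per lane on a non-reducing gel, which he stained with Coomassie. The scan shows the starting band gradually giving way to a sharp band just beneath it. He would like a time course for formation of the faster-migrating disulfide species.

Seeing PTEN together with S-nitrosocysteine makes me stop and ask how the bands were detected. On an immunoblot, this treatment can yield an oxidized form to which a monoclonal binds weakly. Those molecules drop out of the arithmetic, so the two-band ratio understates oxidation. For such a blot I would follow disappearance of the reduced signal and compare its recovery in DTT and ascorbate aliquots.

Here the protein was stained directly in the gel. Coomassie needs no epitope, and a disulfide should make little difference to how much dye denatured PTEN takes up. With no antibody involved, that source of bias is absent, and I have no reason to ask him for extra treatments.

So I will do routine densitometry. After making sure the scan is not saturated, I will box both bands, remove local background, and compute 100 × lower/(lower + upper) at each time point. I will label the axis as percent of PTEN in the shifted form, because a modification that leaves mobility unchanged would still run with the upper band. That answers his question.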